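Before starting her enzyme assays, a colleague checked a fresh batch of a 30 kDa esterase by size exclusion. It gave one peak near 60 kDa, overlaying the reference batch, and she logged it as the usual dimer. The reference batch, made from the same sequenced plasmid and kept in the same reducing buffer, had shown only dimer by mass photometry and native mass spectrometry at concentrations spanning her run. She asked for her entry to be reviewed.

The entry is fine. A tidy ratio from a column can mislead when it is the only evidence, or when the supporting structure comes from a strain whose cysteines may differ. Shape and dissociation can then disguise one assembly as another. Here, however, the mass of this exact variant has already been measured directly, in the same redox state and across the relevant concentrations. Her run only has to show that the new batch behaves like the reference, and it does. She can keep the dimer assignment and start her assays.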